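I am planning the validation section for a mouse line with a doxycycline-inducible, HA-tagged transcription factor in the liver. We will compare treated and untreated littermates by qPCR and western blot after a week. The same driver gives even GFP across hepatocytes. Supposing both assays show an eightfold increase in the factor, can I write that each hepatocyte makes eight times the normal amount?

A fold change like that comes from grinding up many cells and measuring their pooled contents. A moderate rise everywhere and a huge rise in a few cells can give the same number. GFP cannot decide between them: in adult female fly fat body, an evenly expressed reporter coexists with strong nuclear accumulation of activated AOP in just a minority of cells. Your livers could behave similarly, so check them.

Fix a piece from each of several treated and untreated livers used for the blots. Stain for HA, use DAPI to include hepatocytes with little signal, and compare the cell-by-cell intensity distributions. Score the responding fraction at a few cutoffs.

With the results you suppose, you could safely write, "RNA and protein rose eightfold on average in liver." Writing "each hepatocyte expressed eightfold more" would go too far, as would blaming any patchiness on protein turnover from images alone. Use the tissue-average wording and add the fraction and distribution, moving to a per-cell estimate only if the hepatocytes brighten together.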